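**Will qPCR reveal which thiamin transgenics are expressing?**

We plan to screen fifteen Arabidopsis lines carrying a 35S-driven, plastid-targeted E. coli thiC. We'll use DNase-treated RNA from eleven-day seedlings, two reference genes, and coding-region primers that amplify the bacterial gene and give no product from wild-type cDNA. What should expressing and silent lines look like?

**Best answer**

Adding a gene for a job the host already does raises the question of whether two signals will be merged, allowing a loss in one to cancel a gain in the other. In Arabidopsis given its own THIC and THI1, totals can look normal despite abundant thiamin, apparently because the native copies are dialled down.

For that to happen, the assay must detect the native message. Yours doesn't, so whatever the plant does with its own THIC never enters the reading.

Expect a clear product from expressing lines, and little or none from silent ones. Run the screen as planned, normalise to your references, and compare lines against a weak confirmed expresser.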